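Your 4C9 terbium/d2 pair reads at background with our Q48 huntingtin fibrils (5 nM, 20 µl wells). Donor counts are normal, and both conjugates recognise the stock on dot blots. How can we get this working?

My first suspect is too little fibril. TR-FRET on recombinant huntingtin aggregates typically needs tens of nanomolar monomer equivalent, so 5 nM probably reads as blank. The pair needs neighbouring epitopes and is read against unbound label, whereas dot blots are washed and also detect monomer. Try these in order:

1. Briefly sonicate the stock and dilute in low-binding tubes with 0.1% BSA and 0.05% Tween-20, since fibrils clump, settle and stick.
2. Run twofold dilutions from a few micromolar to about 5 nM, since the limit varies with fibrils, labelling and reader. Work high in the proportional region, probably at several hundred nanomolar. Suspect antigen excess only where dilution raises the signal.
3. Start with about 3.3 ng donor and 33 ng acceptor per 20 µl well, then try half and double the acceptor, each with its own blank. Read at two hours and overnight.

Include a known positive aggregate. If that fails too, check the 665 nm settings and replace the d2 conjugate. If only yours fails, confirm aggregation by filter trap and try MW8 as the partner. If you must stay at 5 nM, use a washed MSD assay such as MW8/4C9, with an unaggregated control.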